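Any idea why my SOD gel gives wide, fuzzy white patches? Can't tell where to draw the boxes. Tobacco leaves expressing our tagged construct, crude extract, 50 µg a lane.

You're most likely overloading the activity. With an overexpressed SOD, 50 µg can clear the stain well beyond the band itself, merging it with tobacco's own isoforms. Run 2, 5, 10 and 20 µg beside untransformed leaf. If the patches shrink into bands, choose a load where signal still tracks the amount.

If they stay smeared at low loads, suspect phenolics or salt, especially if the extract browns. Grind cold in 50 mM phosphate, pH 7.8, with 1 mM EDTA and 2% insoluble PVPP, spin hard for 20 minutes, and pass it through a desalting spin column.

If purified SOD also looks fuzzy, the problem is heat or diffusion. Use a stacking gel over a 10 to 12% resolving gel, run at about 100 V in the cold, and stain immediately, keeping soaks to about 20 minutes. Photograph every few minutes under even light so that you can pick the best contrast.

To quantify, invert the image and integrate lane profiles above the local background, which is less subjective than boxes. The untransformed lane shows which peak is yours. If it still overlaps the native isoforms, pull down the tagged protein and assay it in solution, using a pulldown from untransformed leaf as the blank.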